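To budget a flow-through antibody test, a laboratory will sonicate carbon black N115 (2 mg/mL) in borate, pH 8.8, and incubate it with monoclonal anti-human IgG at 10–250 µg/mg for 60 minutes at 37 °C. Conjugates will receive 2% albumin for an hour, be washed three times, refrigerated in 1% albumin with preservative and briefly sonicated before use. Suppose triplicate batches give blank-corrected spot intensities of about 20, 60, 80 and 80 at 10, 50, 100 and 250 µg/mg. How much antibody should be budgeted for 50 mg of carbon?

I'll follow the antibody from tube to spot. It either adsorbs to carbon, sticks to the vessel or stays dissolved and leaves in the washes. Some of the adsorbed fraction will face the wrong way, unfold or be displaced by albumin, and some conjugate will be lost on washing. Since the titration relates antibody added to final signal, those losses are already included. The plateau could reflect a saturated spot as well as saturated carbon, but either way, extra antibody buys nothing in this test.

Could sparsely coated particles clump and distort the curve? They might associate during the first hour, but then receive 2% albumin, roughly ten times the carbon's mass and ample to cover bare surface. Storage in albumin and sonication before use protect them further. To change my choice, clumping would have to conceal a full-strength signal at 50 µg/mg, which seems unlikely with that much protein present. The smooth rise looks like ordinary accumulation of binding sites.

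I would choose 100 µg/mg, the lowest tested loading on the plateau, and budget 5 mg of antibody for 50 mg of carbon, keeping the carbon at 2 mg/mL in 25 mL. Using 2.5 mg would sacrifice about a quarter of the signal, while 12.5 mg would add none.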